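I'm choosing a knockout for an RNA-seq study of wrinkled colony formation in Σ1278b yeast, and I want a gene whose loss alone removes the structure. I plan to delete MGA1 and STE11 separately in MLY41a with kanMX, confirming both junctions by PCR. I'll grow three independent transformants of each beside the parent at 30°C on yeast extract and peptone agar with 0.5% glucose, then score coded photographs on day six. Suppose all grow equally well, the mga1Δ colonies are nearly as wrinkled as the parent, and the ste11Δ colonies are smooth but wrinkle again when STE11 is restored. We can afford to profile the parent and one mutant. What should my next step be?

The requirement is a gene whose loss alone removes wrinkling. The mga1Δ colonies remain nearly as wrinkled as the parent, so MGA1 fails under these conditions, whatever it contributes elsewhere. The ste11Δ colonies are smooth, which points directly to profiling that mutant.

I see little room for a false phenotype. Three independent transformants with confirmed junctions make a stray mutation unlikely, and the return of wrinkles with STE11 argues strongly against an effect of the cassette on a neighbouring gene. Equal growth discounts simple developmental delay from sickness, while coded photographs protect the scoring. The result also makes mechanistic sense, because Ste11 signals through Kss1, Ste12 and Tec1 to promote expression of the adhesin Flo11.

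If a well-executed RNA-seq comparison still misled me, the likeliest cause would be Ste11's other jobs. It also serves the mating pathway and one branch of osmotic signalling, so some expression changes could have nothing to do with colony structure. Would these overwhelm the comparison? I doubt it. There is no mating partner or imposed osmotic stress, and the Sln1 branch can still activate Hog1. I do expect basal mating transcripts to fall in this haploid, but they form a small, recognisable group. That limits which genes I could call causal without undermining the choice of mutant.

Redundancy might explain the weak MGA1 phenotype, but pursuing double mutants would answer a different question. Nor would another round of validation be likely to change the choice, given that the rescue is already in hand.

I would go ahead with RNA-seq of MLY41a and ste11Δ, using the three independent transformants and three separately grown parental replicates on the same 0.5% glucose agar at 30°C. My one precaution would be to harvest whole colonies together on day six from a single batch of plates. I am very confident that STE11 meets the criterion here, while expecting only some of the changed transcripts to contribute to wrinkling.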